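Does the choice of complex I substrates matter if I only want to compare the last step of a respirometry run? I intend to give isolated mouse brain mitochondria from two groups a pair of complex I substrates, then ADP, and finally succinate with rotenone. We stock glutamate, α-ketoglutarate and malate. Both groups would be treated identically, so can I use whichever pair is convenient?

**Best answer:** It matters, and the pair to use is glutamate and malate. Even with rotenone present, mouse brain mitochondria started on α-ketoglutarate and malate respire on succinate at a rate that is lower by roughly 40% or more.

Treating the groups identically does not protect the comparison. The α-ketoglutarate start can conceal a real gap of around 20%, so equal rates would not show equal capacity, and no constant correction would restore the gap.

The reason could be that extra oxaloacetate, a known inhibitor of succinate dehydrogenase, accumulates through transamination, or it could be that α-ketoglutarate competes with succinate for entry.

Begin with 10 mM glutamate and 2 mM malate. One reasonable continuation, in medium without EGTA, is 2 mM ADP and 10 mM pyruvate for the complex I-linked rate, then 10 mM succinate and 1.5 µM rotenone for the final plateau. Report absolute rates alongside respiratory control ratios, which can stay level while the underlying rates drop. Save your α-ketoglutarate for separate runs on its own oxidation.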